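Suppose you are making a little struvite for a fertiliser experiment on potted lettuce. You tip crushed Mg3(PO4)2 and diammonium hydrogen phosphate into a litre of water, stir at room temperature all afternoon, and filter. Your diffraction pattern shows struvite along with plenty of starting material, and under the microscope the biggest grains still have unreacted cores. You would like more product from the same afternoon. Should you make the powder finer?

Yes, you should. When would I tell you otherwise? I would if these solids were packed in a glycerol paste that had to draw its water from outside. There, small particles seem to choke the supply, and you get the less hydrated dittarmite with no gain in conversion. But your grains are swirling in a litre of water, so nothing can cut them off. Mill the powder to expose those cores, keep the amounts and stirring time the same, and look for weaker starting-material peaks in your next pattern.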